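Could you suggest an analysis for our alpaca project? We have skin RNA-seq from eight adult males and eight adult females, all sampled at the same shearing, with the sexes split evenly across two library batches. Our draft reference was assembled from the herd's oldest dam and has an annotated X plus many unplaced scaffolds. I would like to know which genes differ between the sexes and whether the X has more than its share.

A standard differential expression analysis will do. With a reference built from a male, I would first compare DNA depth between the sexes, since misplaced Y genes can pose as male-biased X or autosomal genes. Yours was built from a dam, so that screen is unnecessary.

1. Check read quality, align with a splice-aware aligner and count reads per gene.

2. Keep genes with adequate counts in at least eight animals, which preserves those expressed in only one sex.

3. Inspect a principal component plot for outliers and batch effects.

4. Fit the raw counts in DESeq2 with the design ~ batch + sex. Report fold changes and control the false discovery rate at 5%.

5. Compare the proportions of sex-biased genes on the X and autosomes with Fisher's exact test. Use only tested genes as the background, and leave unplaced scaffolds out of this comparison.

6. Inspect alignments for your leading hits as usual, because transcripts from related genes, including Y copies in males, can cross-map.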